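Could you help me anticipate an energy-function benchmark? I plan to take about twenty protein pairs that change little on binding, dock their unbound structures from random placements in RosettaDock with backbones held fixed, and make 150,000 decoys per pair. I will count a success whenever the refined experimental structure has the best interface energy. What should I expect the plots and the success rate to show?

Expect some convincing native funnels, and a success rate that may flatter the function. Random starts can barely touch non-native funnels that are deeper than the native one, while the native gets its position for free. With a stronger search, expect lower decoy energies and be prepared to lose some successes.

I would proceed as follows.

1. For every apparent success, run ReplicaDock in full, including its run length, temperatures, moves, constraints and pose selection. The cheaper choice is to keep the best 36,000 of 54,000 ZDOCK poses, which generally gives higher energies and slightly fewer funnels.
2. Apply one refinement procedure to those poses and to 1,000 native starts built from superimposed unbound monomers.
3. Plot both sets as interface energy against interface RMSD.
4. Recheck any populated funnel below the native using bound backbones and equal refinement effort, since the native may have been handicapped.

Count clearly deeper survivors as failures. Neither search is exhaustive, so count a provisional success where the native remains lowest with unbound backbones and independent, like-configured runs visit the same regions. List the other targets as inconclusive.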